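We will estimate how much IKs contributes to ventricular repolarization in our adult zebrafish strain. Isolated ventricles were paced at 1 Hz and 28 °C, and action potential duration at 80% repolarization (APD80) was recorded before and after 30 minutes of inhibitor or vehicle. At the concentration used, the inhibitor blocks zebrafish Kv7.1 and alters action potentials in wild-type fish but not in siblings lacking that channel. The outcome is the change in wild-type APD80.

The usual analysis credits blocker-induced prolongation to IKs, which fails if the drug acts elsewhere. JNJ303, for example, prolongs zebrafish action potentials while barely inhibiting the fish channel. Our inhibitor blocks zebrafish Kv7.1 and needs that channel to have any effect, so its target is established and the usual analysis applies.

We will subtract baseline APD80 from the 30-minute value for each heart and compare these changes between inhibitor and vehicle groups. We will report the difference, with its 95% confidence interval, as the effect of IKs block.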